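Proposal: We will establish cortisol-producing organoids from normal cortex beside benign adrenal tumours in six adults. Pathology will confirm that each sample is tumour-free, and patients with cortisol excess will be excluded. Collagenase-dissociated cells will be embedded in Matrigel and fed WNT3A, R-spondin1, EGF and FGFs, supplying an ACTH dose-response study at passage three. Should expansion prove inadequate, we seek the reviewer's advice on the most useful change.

Review: One might fear that tumour-derived cortisol had left the neighbouring cortex atrophic, but the exclusion criterion deals with that.

My concern is that a format designed for stem cells is being applied to a population with modest powers of division. Confinement costs nothing when each cell can grow into an organoid on the spot. Where cells must instead collect into groups, the surrounding gel probably keeps them from doing so.

Adult adrenal cortex depends on such grouping, however much its medium resembles an epithelial recipe. Its cells grow adherently in Matrigel, and passaging loses most of them. The applicants would risk running out of material and concluding that their donors' tissue cannot be expanded.

The change to make is matrix-free suspension, and I would make it from the first donor. Coat 24-well plates with 1.6% Pluronic F-127 in PBS for two hours at room temperature, then wash twice with PBS. Resuspend the cells directly in medium at about 30,000 per well, and replace the medium every three days while retaining the aggregates. Floating organoids should appear in the first week, and cells spreading on the plastic would point to faulty coating. The supporting evidence is from a single laboratory, but it favours this default. Expansion drops markedly after passage three, so obtain any extra material by starting more wells.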